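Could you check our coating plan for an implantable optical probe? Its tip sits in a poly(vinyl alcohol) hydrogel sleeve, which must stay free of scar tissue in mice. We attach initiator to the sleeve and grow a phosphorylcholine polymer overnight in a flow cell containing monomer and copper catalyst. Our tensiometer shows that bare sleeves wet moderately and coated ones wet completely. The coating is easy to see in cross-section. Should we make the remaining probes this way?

Remake the sleeves with chains about ten units long. Add 50 mM free, sacrificial initiator to 500 mM monomer, since chain length is roughly conversion × [monomer]/[free initiator]. With only surface initiator, the brush can grow micrometres thick, roughen the sleeve, and provoke far more fibrosis than bare gel despite wetting perfectly. A short brush can prevent encapsulation while hardly moving your tensiometer reading. Confirm it by surface phosphorus, and require profilometry to show no added roughness. The evidence in mice is narrow, so implant bare sleeves alongside.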